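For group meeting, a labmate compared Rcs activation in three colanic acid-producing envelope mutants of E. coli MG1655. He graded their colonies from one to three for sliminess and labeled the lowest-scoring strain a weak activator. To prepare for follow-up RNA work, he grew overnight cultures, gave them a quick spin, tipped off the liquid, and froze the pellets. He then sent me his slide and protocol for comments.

The slide may give the label "weak activator" to the strongest of the three. Released colanic acid is associated with big, slimy colonies, whereas polymer held on the cell surface can be inconspicuous even at very high expression. His grades therefore leave the order unknown. The frozen samples are also doubtful, because cells with anchored capsule can resist a spin and leave with the liquid.

I advised him to start fresh cultures at the temperature and in the medium used for the plates, collecting during both exponential growth and stationary phase in case the strains trade places.

Each culture needs a trial spin of 1 ml for 10 minutes at 3,300 × g. Turbidity halfway down the tube, divided by turbidity before spinning, estimates the share left suspended. If resistance persists after dilution and added wild-type cells sediment normally, viscous medium is not the explanation. Any suspended cells must go into the RNA preparation too.

The ranking should come from RT-qPCR of *wza*, supported by *rprA*, with each normalized first to 16S rRNA and then to MG1655.

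To locate the polymer, he should split each culture. One portion is boiled whole for 15 minutes, clarified, digested to remove nucleic acids and protein, and dialyzed. The other is spun unboiled for 30 minutes at 15,000 × g, and only its clear top zone is processed likewise. Filtering is unsuitable because free polymer can fail to cross a 0.45 µm membrane. He then measures fucose against standards by the sulfuric acid and cysteine reaction near 400 nm. The second value divided by the first is the fraction shed.

Finally, a *wcaJ* or *rcsB* deletion should eliminate both slime and poor sedimentation.

Support for this explanation is limited, and behavior in broth may differ from that on agar. His least slimy strain could still prove weak, but only measurement can show it.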